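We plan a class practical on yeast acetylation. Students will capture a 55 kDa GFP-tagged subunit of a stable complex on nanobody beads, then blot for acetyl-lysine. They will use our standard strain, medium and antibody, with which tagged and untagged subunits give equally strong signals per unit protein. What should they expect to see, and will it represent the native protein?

Most people would worry about antibody heavy chain near that size, but nanobody beads have none to shed.

More relevant is that a fusion is speaking for the natural molecule, and extra bulk can change a protein's interactions. One Toxoplasma kinase supports gliding poorly when it carries a large degradation tag, probably for that reason. Likewise, tagging the septin Shs1 can hide its acetylation, so it is best collected through a partner.

That error requires the tag to change the signal, and yours matches the untagged protein under the very conditions planned. Expect a clear, representative band near 55 kDa. Have the students pull down the tagged subunit directly and read that band as usual.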